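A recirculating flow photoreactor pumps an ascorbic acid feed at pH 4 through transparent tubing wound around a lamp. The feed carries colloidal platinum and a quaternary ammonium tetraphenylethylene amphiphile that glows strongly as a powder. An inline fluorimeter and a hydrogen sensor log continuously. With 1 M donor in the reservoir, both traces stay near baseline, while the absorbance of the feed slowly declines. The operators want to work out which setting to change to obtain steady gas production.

Most people would first slow the pump or turn up the lamp, assuming that so salty a feed must already have assembled the dye. Both changes supply more photons per pass, but the dark fluorimeter suggests that absorbed energy is being wasted.

An excited dye can emit, transfer an electron or lose its energy through internal motion. Its fluorescence yield is therefore Φ = k_f/(k_f + k_et + k_motion). In a dissolved flexible dye, k_motion dominates and suppresses both light and chemistry. Packing reduces that term, so emission reports on assembly.

Packing in turn needs an anion that pairs with the headgroups and joins the aggregate. Charge-diffuse iodide and hexafluorophosphate do this well, whereas chloride, bromide and nitrate do it poorly. Excess ascorbate can dissolve the dye, probably by replacing its counterion. The setting to change is thus the anion, and the procedure follows.

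1. Titrate sodium iodide into the dye in the real feed. Find where the quantum yield rises and levels off, and confirm particles by microscopy. Repeat whenever the medium changes.
2. Begin with 0.1 mM dye in 1 M ascorbic acid at pH 4 and 3 nm platinum particles at about 8 µM platinum. Add 25 µL of 1 M sodium iodide per millilitre of final feed. Platinum still evolves hydrogen at this level.
3. Form the particles quickly and keep the reservoir's thermal history constant. Annealed crystals can be about ten times less active while dimming far less, probably because they expose less surface. The fluorimeter alone therefore cannot predict rates.
4. Purge with nitrogen, keep the solid suspended and illuminate with white light at 100 mW/cm².
5. Run a matched feed with water replacing the salt. Filter some reacted suspension and test both fractions, expecting activity in the solid.

The amounts and annealing penalty rest on one dye family, so check them against your own hydrogen trace.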